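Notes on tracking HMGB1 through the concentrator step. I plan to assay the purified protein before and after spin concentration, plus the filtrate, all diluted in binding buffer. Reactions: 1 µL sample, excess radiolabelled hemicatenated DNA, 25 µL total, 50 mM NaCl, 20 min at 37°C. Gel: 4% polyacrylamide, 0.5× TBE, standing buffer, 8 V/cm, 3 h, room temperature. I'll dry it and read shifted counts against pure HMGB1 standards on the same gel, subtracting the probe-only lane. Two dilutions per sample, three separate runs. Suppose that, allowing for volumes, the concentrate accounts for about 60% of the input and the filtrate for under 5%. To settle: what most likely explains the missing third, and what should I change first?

Your balance leaves at least 35% unaccounted for, so it is worth asking whether complexes fall apart during three hours at room temperature. HMGB1 binds hemicatenated DNA exceptionally tightly, so little dissociation is expected. More decisively, your input, concentrate and standards share one gel, and any common fractional loss cancels. Complexes from the concentrate would have to lose over a third more signal despite dilution into the same buffer, which is implausible.

Your assay measures binding activity, so aggregated or inactivated protein would also appear missing. That could contribute if you spin nearly dry, but HMGB1 is highly soluble, and inactivating a third in an ordinary spin is less likely than surface loss. The nearly empty filtrate argues against appreciable leakage.

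The missing third has most likely adsorbed to the concentrator membrane and walls, with some perhaps left in the residual film. First, rinse the membrane with a little buffer containing roughly 0.5 M NaCl and assay the diluted rinse. For subsequent runs, passivate the device with Tween 20, or BSA if carrier is acceptable, and pool a rinse with your concentrate. You can leave the gel conditions alone.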